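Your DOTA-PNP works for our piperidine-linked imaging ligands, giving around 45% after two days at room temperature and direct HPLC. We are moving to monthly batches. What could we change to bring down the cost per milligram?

First check whether direct HPLC is discarding recoverable product. DOTA-PNP can leave conjugate carrying one to three extra nitrophenyl groups, so search your crude LC-MS for later peaks 121, 242 and 363 Da above the product. If present, stir the finished reaction at 70 °C for about 3 hours before concentrating or acidifying, which cleaves them to product. Try an aliquot first to check stability and the gain, since adduct levels may vary. Skip heating if they are absent.

For the rest of the missing 55%, compare crude conversion with isolated yield. Ligand and HPLC time often cost more than the chelator, and a new reagent won't fix poor recovery.

If amine remains, improving the DOTA-PNP reaction may be enough, and it is the better route for acid-sensitive ligands. Run at 50 to 100 mM if solubility allows, in fresh anhydrous DMF, with 5 to 10 equivalents of DIPEA and extra for amine salts. Start with 1.2 equivalents of ester and top up only when it is consumed. Try 35 to 40 °C on a small portion, and collect unreacted ligand for reuse. DOTA-NHS also deserves a trial if time is the main cost, though it hydrolyses more readily and can fail with secondary amines.

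If conversion is already high, look for product in any precipitate, the solvent front and metal complex peaks. Diluting well with water before loading helps, and a reusable C18 flash cartridge can remove DMF and free DOTA so that you need fewer prep injections.

If cost stays high, my choice would be DOTA tris-tert-butyl ester with HATU, provided your ligands tolerate TFA. It is usually cheaper per mole, stores well and tends to couple secondary amines faster and in better yield. Preactivate 1.2 equivalents with 1.1 of HATU and 3 to 4 of DIPEA in DMF for ten minutes, add the ligand and check after two hours. After workup, deprotect in 95:2.5:2.5 TFA, water and triisopropylsilane. Allow four hours to overnight, checking by LC-MS for leftover tert-butyl groups at +56 Da, then purify once by HPLC.

The easiest saving may be making a quarter's supply at once, since purification and QC costs rise little with scale. Freeze-dried aliquots generally keep well at −20 °C, though you should confirm this for yours. Ask for bulk pricing in single-use vials, and compare routes at about 20 µmol, including a test labelling, before committing.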